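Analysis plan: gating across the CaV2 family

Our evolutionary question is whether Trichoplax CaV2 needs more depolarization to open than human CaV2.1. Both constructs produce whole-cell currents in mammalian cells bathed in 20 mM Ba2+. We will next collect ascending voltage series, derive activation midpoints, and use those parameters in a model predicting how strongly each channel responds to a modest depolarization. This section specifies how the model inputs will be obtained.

Ba2+ currents through Trichoplax CaV2 get smaller with successive pulses, even when separated by 60 s at -100 mV. An ordinary ascending series therefore underestimates the later responses and probably shifts the fitted midpoint negative. Human CaV2.1 does not share this behavior, so the error would enter our model as a species difference. A brief, strong hyperpolarization before each pulse stops the loss, and we will build acquisition around it.

1. Every sweep will begin with a short baseline at -100 mV, followed by **50 ms at -200 mV and then immediately by the test step**. Both channels will receive this waveform.
2. Test steps will span -50 to +80 mV and initially last 200 ms, with more time allowed if currents have not peaked.
3. Cells will then rest at -100 mV for 30 s. We will shorten this only if repeated responses stay constant, since ordinary recovery from inactivation is also slow.
4. Before collecting curves, we will repeat a +10 mV step with and without the prepulse and plot peak against pulse number. The Trichoplax series should flatten with the prepulse. This check matters because the mechanism is unknown and the settings have not been shown to be optimal. Decay that persists probably has another cause.
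5. We will track leak and series resistance, rejecting recordings whose seals deteriorate at -200 mV.
6. Peaks will be converted to conductance using G = I/(V - Vrev), excluding voltages close to the reversal potential, Vrev. Each cell will be fitted with G/Gmax = 1/(1 + exp((Vhalf - V)/k)). As a rough guide, Trichoplax currents should peak near 0 mV and half-activate near -10 mV in this bath.
7. We will compare midpoints between channels using cells as replicates. Only midpoints and slope factors from stable, prepulsed recordings will enter the model.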